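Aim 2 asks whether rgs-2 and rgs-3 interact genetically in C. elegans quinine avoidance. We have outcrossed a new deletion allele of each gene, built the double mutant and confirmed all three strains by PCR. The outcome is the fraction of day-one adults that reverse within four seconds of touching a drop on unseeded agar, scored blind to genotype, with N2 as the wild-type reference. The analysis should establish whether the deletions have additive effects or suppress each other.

The usual analysis compares genotypes after one shared wait off food, but that can reverse the apparent effect. These mutants pass from poor avoidance to hypersensitivity at different times, roughly 30 minutes for the singles and 45 to 60 for the double. At 30 minutes, a delay could be misread as suppression.

We will therefore assay every genotype, including N2, at 10, 30, 45 and 60 minutes, with separate animals at each point. Buffer will measure background reversals, 1 mM quinine hypersensitivity, and 10 mM response failure. Each condition will include at least 40 animals across three days, which estimates differences only to about 20 percentage points.

Because wild-type avoidance also declines off food, we will calculate the mutant fraction minus the N2 fraction at the same dose and time. We will plot these differences, test for a genotype-by-time interaction, and judge additivity or suppression from whole curves.

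The expected timings rest on limited evidence, so we will extend the series if any curve is still rising. Each reported phenotype will state its dose and time off food.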